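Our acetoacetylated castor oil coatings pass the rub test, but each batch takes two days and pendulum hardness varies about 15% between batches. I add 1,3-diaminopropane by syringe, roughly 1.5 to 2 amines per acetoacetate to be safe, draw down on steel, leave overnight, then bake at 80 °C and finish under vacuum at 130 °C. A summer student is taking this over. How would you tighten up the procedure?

I'd fix the amine charge first, because it is the likeliest source of your scatter. Each acetoacetate takes one NH2, so 1.5 to 2 is a large, variable excess. It leaves dangling ends and free diamine, which evaporates or picks up carbon dioxide depending on the day. With 1,3-diaminopropane, a dangling end may also close onto its own enamine, forming a six-membered aminal ring that links no chains, so don't count on the vacuum bake to undo an overcharge. A rub test can pass through all of that.

Measure the acetoacetate content of each resin lot by NMR and weigh the diamine to give 1.1 NH2 per acetoacetate. That is 41 mg of diamine per mmol of acetoacetate. Check that your old ratio counted amine groups, since counting molecules doubles the excess. Before handing over, compare 1.0, 1.1 and 1.3, because thin films lose some amine and the hardness may shift from your old value. If hardness proves very sensitive to the ratio, try hexamethylenediamine, which is too long to close that ring.

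Next, standardise application. Use the same batch size, mix for a timed two minutes, and draw down at a fixed time with one bar on degreased panels of one type. Pendulum hardness depends on thickness, so measure every dry film and keep within about 10% of target. If the mix thickens too fast, add a fixed amount of butyl acetate.

To save time, try a one-hour flash, an hour at 80 °C and an hour at 130 °C alongside your present schedule. Thin coatings usually lose their water without vacuum. Accept the shorter cure if hardness and rubs match and another 30 minutes of baking changes nothing. If it blisters, lengthen the flash and the 80 °C step, and keep the vacuum finish as your fallback.

Condition panels overnight at 23 °C and 50% humidity, or at least identically, then take three readings on each of three panels. Measure a retained panel each session too, so you can distinguish test drift from batch variation.

Give the student a one-page sheet recording masses, times, humidity and thickness, and have them run three batches, aiming for about 5% variation. The diamine is corrosive, flammable and very toxic through skin, so supervise the first weighing in the hood, and keep the bottle under nitrogen.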